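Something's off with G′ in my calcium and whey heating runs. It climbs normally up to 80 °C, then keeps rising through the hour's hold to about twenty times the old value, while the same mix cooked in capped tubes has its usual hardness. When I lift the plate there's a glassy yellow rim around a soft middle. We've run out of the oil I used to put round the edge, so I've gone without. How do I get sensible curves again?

Your sample is almost certainly drying at the edge. The glassy rim dominates the torque because it sits at the largest radius, so G′ soars while the capped tubes behave normally.

1. Seal the edge again. Light mineral oil or silicone oil of about 50 to 100 cSt works well. Pharmacy liquid paraffin is fine, and fresh sunflower oil will do today if the mix is fat free.
2. Load at 20 to 25 °C, trim, close to the final gap and cover the whole exposed edge before heating. Check that the oil stays put as it warms and thins.
3. Fit a solvent trap if you have one, or a cover lined with wet tissue, clear of moving parts. Humidity alone may not suffice for an hour at 80 °C.
4. Repeat a familiar mix at your usual settings, typically 1 Hz and 0.5 to 1% strain. G′ should rise ever more slowly during the hold, finish near your old value and leave a uniformly moist disc.

If a rim still forms, use more oil with a retaining ring, or switch to a cup and bob with oil on top. Run one oil blank to confirm its torque is negligible.

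Repeat the unsealed runs, since drying can't be corrected afterwards and may have affected the late ramp too.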